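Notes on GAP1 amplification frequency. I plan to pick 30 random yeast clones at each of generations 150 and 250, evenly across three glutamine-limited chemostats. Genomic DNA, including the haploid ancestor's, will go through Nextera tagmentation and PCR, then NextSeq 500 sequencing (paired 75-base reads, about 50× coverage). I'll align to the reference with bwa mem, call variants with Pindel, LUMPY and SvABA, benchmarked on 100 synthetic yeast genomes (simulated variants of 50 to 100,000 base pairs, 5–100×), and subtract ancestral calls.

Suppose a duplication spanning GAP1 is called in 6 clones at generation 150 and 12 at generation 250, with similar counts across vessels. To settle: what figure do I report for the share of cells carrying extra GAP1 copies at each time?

The direct calculation gives 6/30, or 20%, and 12/30, or 40%. These equal the share carrying extra copies only if the callers recognise most of the ways GAP1 becomes amplified. Pindel, LUMPY and SvABA rely mainly on split reads, discordant pairs or local assembly, so they need a new junction that can be mapped.

Several likely routes offer no such junction. GAP1 is flanked by Ty long terminal repeats, and recombination between them can produce tandem copies or extrachromosomal circles. The junction then lies inside a repeat of roughly 330 bases with many relatives across the genome. A 75-base read cannot cross it, and few short Nextera fragments will anchor on both sides. An extra chromosome XI has no junction at all. Inverted triplications, which turn around at short inverted repeats, may be missed or labelled as inversions. These are ordinary outcomes under glutamine limitation, so the missed carriers could rival or outnumber those called. Just six missed clones would double the first estimate.

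The benchmark offers little protection unless it deliberately includes these structures, since randomly placed variants mostly have unique breakpoints and the size range excludes whole chromosomes. Agreement across vessels does not help, because all share the same blind spot. False positives matter less, as tagmentation or PCR chimeras should rarely produce well-supported calls spanning this particular gene.

The figures of 20% and 40% should therefore be reported only as the frequencies of junction-detected duplications, which probably understate amplification substantially. Even the apparent doubling could reflect a shift between structural types. The existing reads can supply the proper figure: divide GAP1 depth by the genome-wide median in each clone, normalise to the ancestor to control tagmentation bias, and inspect all of chromosome XI. At 50×, one copy versus two should be clear, with qPCR or droplet PCR resolving intermediate cases. Report the fraction of the 30 clones with elevated copy number at each time.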